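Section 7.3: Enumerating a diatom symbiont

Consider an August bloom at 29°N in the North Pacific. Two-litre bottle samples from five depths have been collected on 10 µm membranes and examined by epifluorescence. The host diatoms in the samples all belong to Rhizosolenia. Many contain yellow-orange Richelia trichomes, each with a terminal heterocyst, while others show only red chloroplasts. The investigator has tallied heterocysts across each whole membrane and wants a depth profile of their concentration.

Membrane counts can fail in these waters when the host is Hemiaulus hauckii, whose Richelia may fluoresce only red and stay hidden until living cells are crushed on glass. Here the hosts are Rhizosolenia, in which the symbiont shows orange on filters, so the ordinary count is appropriate and crushing is unnecessary. Divide each whole-membrane tally by the two litres filtered to obtain heterocysts per litre. Plot these concentrations against depth, and report the number counted at each depth so that readers can judge the precision.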